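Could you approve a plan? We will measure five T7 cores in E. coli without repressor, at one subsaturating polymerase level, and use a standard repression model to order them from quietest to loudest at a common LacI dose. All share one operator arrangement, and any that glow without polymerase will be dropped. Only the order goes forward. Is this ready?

Most people would ask about host transcription, but your polymerase-free screen deals with that.

You are modelling an inhibited state as if it could fall silent. Inhibitors often spare a little activity, which strong input enlarges, and this misleads whenever a conclusion rests on how low the output gets. Your model will probably overstate fold repression for the stronger cores.

You only want an order, however. Repressed T7 promoters keep a leak that extra LacI cannot remove, equal to an operator-specific coefficient times polymerase level divided by the core's activation constant. Adding that term is what lets numerical predictions transfer between cores. With your shared operator and polymerase level, it adds most to the core already ranked loudest and least to the quietest, so nobody changes places. Measure the five and rank them as planned.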